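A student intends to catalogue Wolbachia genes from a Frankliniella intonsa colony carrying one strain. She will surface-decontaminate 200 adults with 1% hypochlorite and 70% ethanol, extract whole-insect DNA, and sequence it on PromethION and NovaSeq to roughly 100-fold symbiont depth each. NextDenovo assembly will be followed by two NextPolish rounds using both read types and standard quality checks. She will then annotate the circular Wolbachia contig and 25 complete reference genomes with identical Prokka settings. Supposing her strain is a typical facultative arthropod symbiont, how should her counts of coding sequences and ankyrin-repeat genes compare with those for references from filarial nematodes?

I picture the Wolbachia inside host cells while bleach and ethanol wash the cuticle. Brief washes should barely reach them, and even dying cells would keep their genes through a prompt extraction. Their DNA then mixes with abundant thrips DNA, so could genes be lost or broken during assembly? At 100-fold symbiont depth, long reads should span most insertion sequences and ankyrin repeats, and short-read polishing should fix most frameshifts. With one strain and a checked circular contig, losing the hundreds of genes needed to erase the difference seems implausible. Residual frameshifts would more likely split genes and slightly inflate her count.

I also wonder about annotation. Prokka can count pseudogene fragments as coding sequences and label ankyrin proteins as hypothetical, so I would count ankyrins with the same domain search across all genomes. That affects exact totals, but is unlikely to reverse the ranking.

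I expect her strain to have more coding sequences and several times as many ankyrin-repeat genes. Roughly, I would anticipate 1,100 to 1,500 coding sequences against 700 to 1,100 in the reduced filarial genomes, and a few dozen or more ankyrin-repeat genes against usually a handful to a dozen or so.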